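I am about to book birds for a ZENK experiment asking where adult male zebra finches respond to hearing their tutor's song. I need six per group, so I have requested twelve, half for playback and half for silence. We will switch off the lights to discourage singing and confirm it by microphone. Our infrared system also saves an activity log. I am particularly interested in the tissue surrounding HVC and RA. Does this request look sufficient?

You will probably need twelve or more for playback alone. Darkness discourages singing, but half or more of the listeners may still hop, which induces ZENK lateral to HVC and RA. Pooling them would make the very tissue you care about look auditory whether it is or not.

First, film a pilot, because that loss rate is only a rough guide from limited evidence. Divide six by the proportion that stays awake, quiet and motionless, and book that many listeners. Allow spare controls too.

Next, make activity your entry criterion. Check the log against blind video counts of hops, steps and wing movements, including the hour before testing. Choose a threshold from resting controls before looking at tissue, and hold both groups to it. State how many fail, since you may be retaining less responsive males.

Finally, measure the HVC shelf and RA cup apart from the nuclei and their lateral neighbors. Claim a hearing response where still listeners exceed still controls. Stain the hoppers too, and describe induction found only in them as movement-associated.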